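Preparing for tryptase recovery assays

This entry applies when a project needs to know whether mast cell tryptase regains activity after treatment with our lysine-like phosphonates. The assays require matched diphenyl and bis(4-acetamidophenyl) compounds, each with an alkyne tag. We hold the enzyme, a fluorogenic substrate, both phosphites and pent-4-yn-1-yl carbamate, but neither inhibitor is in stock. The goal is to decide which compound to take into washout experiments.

1. Plan both syntheses around 5-azidopentanal, because the assays depend on having enough pure material. Do not substitute a Boc-protected aldehyde. One Boc group permits cyclisation, and two limit the condensation to 5% or less, whereas the azide offers roughly 60–70%.
2. Prepare the azido alcohol from 5-bromopentan-1-ol and sodium azide in water at 80 °C over 18 hours. Use small batches and a shield, and never distil, because small organic azides can explode.
3. Extract with ether and wash thoroughly. Leftover inorganic azide forms dangerous products with dichloromethane, acids and copper.
4. Generate the aldehyde with Dess-Martin periodinane in dichloromethane, allowing 4 hours from 0 °C to room temperature.
5. Run separate 16-hour condensations with the carbamate at room temperature, since conditions do not necessarily transfer between phosphites. Pair triphenyl phosphite with catalytic copper(II) triflate in dichloromethane, and the acetamidophenyl phosphite with boron trifluoride etherate in acetonitrile. Keep reductants out of the copper reaction so that the azide and alkyne do not couple.
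6. Unmask each amine with polymer-supported triphenylphosphine in THF at room temperature for about 72 hours. Include water, or the reaction stops at the iminophosphorane. Filter to remove the resin.
7. Verify azide loss by infrared spectroscopy and retention of the alkyne and both esters by NMR and mass spectrometry. Unreduced or hydrolysed material would distort the comparison.
8. Size the main batches by dividing the required moles by the product of your pilot yields, expressed as fractions. The figure in step 1 has limited support and describes the condensation alone.
9. Record progress curves, then preincubate enzyme with inhibitor and dilute sharply into substrate. Returning activity indicates reversible inhibition, so favour sustained inhibition for washout work. Include inhibitor-pretreated controls on gels, but do not decide from bands, because some reversible phosphonates also label proteases.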